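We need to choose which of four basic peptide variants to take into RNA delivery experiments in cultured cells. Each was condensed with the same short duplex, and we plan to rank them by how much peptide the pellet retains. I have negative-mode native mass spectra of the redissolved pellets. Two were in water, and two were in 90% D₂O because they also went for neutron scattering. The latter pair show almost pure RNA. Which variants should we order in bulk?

Your two apparent failures are also your two D₂O samples. That solvent can nearly abolish negative-ion peptide signals, seemingly through sodium attachment, while RNA survives, so this ranking could discard good candidates.

Hold the order and remeasure all four in H₂O under matched conditions, alongside the D₂O pair, in both polarities. Evidence across peptides is limited, but a mainly negative-mode recovery would expose the bias. Emitters near 1 µm, ammonium acetate or source activation help only partly. Base the final ranking on quantitative NMR, because peptide can mask RNA in H₂O.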